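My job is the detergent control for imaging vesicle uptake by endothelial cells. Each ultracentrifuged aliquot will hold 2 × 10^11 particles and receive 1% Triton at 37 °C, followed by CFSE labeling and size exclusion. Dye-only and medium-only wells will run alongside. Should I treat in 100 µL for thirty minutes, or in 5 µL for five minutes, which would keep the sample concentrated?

Both options count on a treatment erasing a signal simply because it attacks the structure carrying it. Abundant or tightly assembled things often come through such attacks. In splicing experiments, one protein complex locks so firmly around RNA that it stays on through a detergent wash meant to remove indirect associations.

Here the candidates for survival are unlysed vesicles and protein aggregates. Either could take up CFSE, elute early and look like a vesicle in a cell. Which matters more is unknown, but brief treatment can leave fluorescence near the untreated level while the other controls stay low. I could then wrongly dismiss real uptake as an artifact.

Detergent molecules per lipid come to roughly 10^11 times the volume in microliters, divided by the particle count. That gives a marginal two or three in 5 µL, and about fifty in 100 µL. I will pilot the larger, longer treatment, but it is no proven fix, and it may leave aggregates untouched. The control becomes a blank only when I have verified that the particles are gone. I will count both eluates, measure their fluorescence and look for bilayers by electron microscopy, trying a density gradient if fluorescent particles remain without membranes.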